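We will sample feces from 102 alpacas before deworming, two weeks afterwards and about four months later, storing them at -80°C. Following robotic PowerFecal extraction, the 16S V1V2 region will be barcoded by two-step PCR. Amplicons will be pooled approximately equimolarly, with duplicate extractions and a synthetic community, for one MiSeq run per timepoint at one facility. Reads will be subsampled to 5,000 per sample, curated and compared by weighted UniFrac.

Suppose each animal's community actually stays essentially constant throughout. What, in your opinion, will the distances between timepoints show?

Timepoint and sequencing run coincide in this design, so any run bias would be shared by all samples from a date and could resemble change. To produce substantial weighted UniFrac distances, however, it would have to move an appreciable share of reads between distant lineages. The main sources of such bias are lysis chemistry, primers and PCR conditions, all held constant here. Runs at one facility differ mostly in depth, error rate and rare sequences. Subsampling and curation reduce those differences, and weighted UniFrac gives little weight to rare or closely related variants. Feces also contain enough DNA to swamp reagent contaminants.

Drawing 5,000 reads adds sampling noise, but a lineage at 20% abundance varies by only roughly 0.6 percentage points. This keeps distances above zero without giving them a common direction.

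Distances between timepoints within an animal should therefore be small, close to or slightly above those between duplicate extractions, and generally below those between animals. Timepoints should overlap broadly in ordination. With 102 animals, a faint run offset could reach statistical significance, and the synthetic community will help gauge it, but it is unlikely to resemble a substantial shift. The communities should look essentially stable.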